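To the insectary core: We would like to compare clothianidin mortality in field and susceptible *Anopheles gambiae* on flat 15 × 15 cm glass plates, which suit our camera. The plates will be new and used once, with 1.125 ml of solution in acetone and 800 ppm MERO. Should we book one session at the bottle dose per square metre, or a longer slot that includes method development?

Reply: Carryover from earlier tests is what most users ask about, and single-use plates rule it out. The bigger issue is that you would be taking an adjuvant-assisted dose out of the vessel for which it was defined. Mixtures of that kind can change potency with the format even when the deposit per area is identical.

With *Anopheles stephensi*, compounds needing MERO can be roughly 10 to 200 times less potent on glazed tiles, although those in plain acetone transfer fairly well. Making the tile out of glass does not close the gap, whose cause remains unknown. We suspect the same for your species, in which case both strains could survive a single session and tell you nothing about their difference.

Please book the longer slot. Clothianidin on tiles depends much more steeply on MERO than it does in bottles, so we will establish that level first, beginning at 2000 ppm with adjuvant-only plates to check tolerance. We will then expose the susceptible strain to fivefold steps from 500 down to about 0.006 mg/m², with bottles alongside to measure any shift. Once separate coating batches give a consistent curve, we will choose your comparison dose and lock the MERO, volume and timings.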